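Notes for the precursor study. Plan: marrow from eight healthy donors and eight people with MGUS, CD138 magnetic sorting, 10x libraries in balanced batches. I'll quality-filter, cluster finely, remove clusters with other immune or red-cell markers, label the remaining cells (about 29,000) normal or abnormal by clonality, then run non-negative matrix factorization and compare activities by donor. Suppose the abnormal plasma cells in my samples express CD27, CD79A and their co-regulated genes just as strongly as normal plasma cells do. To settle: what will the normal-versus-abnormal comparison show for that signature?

Let's start with what could make two equally expressing populations look different. B cells are the obvious candidate: they express CD79A, memory B cells also express CD27, and, being polyclonal, any that survived our cleanup would be labelled normal. That would raise the normal group's score and make the abnormal cells seem to have lost the signature.

How many would we need? Suppose, for a rough calculation, that a B cell scores three times as high as a plasma cell. Contamination of 2% then raises the normal mean by 4%, and a 50% rise needs a quarter of our normal cells to be B cells. Bead sorting alone can leave plenty of contaminants in marrow with few plasma cells, but we also cluster finely and remove other lineages. B cells carry MS4A1 and abundant HLA class II, and lack the enormous immunoglobulin output and high XBP1 and MZB1 of plasma cells, so they separate readily. A few stragglers or doublets may remain, but a doublet's RNA comes mostly from its plasma cell. We are unlikely to get anywhere near the contamination required.

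We might also wonder whether the factorization could create a difference by bundling these genes with others that do vary between clones. For that to matter, those other genes would have to dominate the factor, which we would see in its loadings. A factor that really represents CD27, CD79A and their partners will follow their expression, and balanced batches and donor-level comparisons limit the influence of one unusual sample.

So we should expect similar signature activity in normal and abnormal plasma cells, with ordinary scatter between donors and no consistent loss in the abnormal group. Residual B cells are unlikely to change that, and the plan can go ahead as written.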